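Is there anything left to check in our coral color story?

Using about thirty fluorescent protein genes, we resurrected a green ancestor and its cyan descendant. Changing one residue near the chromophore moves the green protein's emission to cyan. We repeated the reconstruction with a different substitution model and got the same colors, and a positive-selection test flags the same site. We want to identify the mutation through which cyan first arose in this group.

Accepted answer: Check when that residue appeared. Its position on your branch comes from thirty genes, and both reconstructions and the selection test rely on those same genes. Corals that evolved it independently can look like heirs of one ancestor when their relatives are missing. Matching colors cannot settle this, because an ancestor can be correctly inferred as cyan while carrying the wrong residue.

Mine coral transcriptomes and genomes for all usable homologs. Prioritize early splits inside each descendant group, and include close outgroups. Recompute the phylogeny, the two ancestors and the changes between them. Now label the tips by residue and read the posterior probabilities at both nodes. Scattered clusters of carriers, with early offshoots lacking the residue, suggest repeated later gains. In that case, something else may have produced the first cyan protein.

Measure spectra for the new candidates in the new green ancestor, alone and combined. Only one that both belongs on the branch and shifts emission deserves historical credit. Support for this caution comes from a single enzyme family, and small datasets can be right, so see whether your assignment holds steady as you add sequences.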